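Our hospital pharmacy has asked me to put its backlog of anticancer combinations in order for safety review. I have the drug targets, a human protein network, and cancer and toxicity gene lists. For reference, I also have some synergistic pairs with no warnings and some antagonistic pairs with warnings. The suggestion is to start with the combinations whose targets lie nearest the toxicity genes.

That order could put the wrong pairs first. Raw path separation tends to place synergistic, warning-free pairs nearer both cancer and toxicity genes, so I cannot equate nearness with harm.

Instead, I will propagate from each pair's combined targets by random walk, restarting with probability 0.5, then run preranked enrichment on non-target genes above the probability curve's elbow. I expect adverse pairs to score higher for general toxicity and liver injury, and synergistic pairs for disease. Cardiac and neurological scores may remain inverted. This use is unvalidated, so I will check the directions against my references within each cancer.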